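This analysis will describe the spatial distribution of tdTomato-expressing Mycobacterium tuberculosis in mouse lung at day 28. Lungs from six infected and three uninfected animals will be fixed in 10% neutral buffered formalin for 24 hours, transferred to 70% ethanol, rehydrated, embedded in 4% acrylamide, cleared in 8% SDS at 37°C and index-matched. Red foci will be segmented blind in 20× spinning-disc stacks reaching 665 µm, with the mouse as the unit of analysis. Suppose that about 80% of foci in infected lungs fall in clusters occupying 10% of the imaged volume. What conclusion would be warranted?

Let's start with what the camera records, which is any red emission under our excitation light. Besides tdTomato, that could come from blood, fixed matrix or macrophage pigment. The bacteria's own fluorescence is weak and mainly blue-green, so it is a poor candidate. SDS clearing removes much of the lipid and haem, and our uninfected lungs show what ordinary tissue leaves behind.

Now suppose there were no tdTomato signal at all. That deserves a thought because ethanol can dim fluorescent proteins, although prior formalin fixation, rehydration and mild clearing should leave useful signal from such a bright reporter. We would then expect diffuse background and irregular granules that glow in several channels, with similar spots in uninfected lungs. Inflamed lesions could add pigment that those controls lack, but to create our result it would have to supply a large share of the segmented foci. At day 28, when bacteria are abundant, that is less likely than real reporter signal. Red-selective rods or clumps in the stacks would readily distinguish the two.

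We can also lose signal with depth, since scattering and pinhole crosstalk increase across 665 µm. That would favour shallow foci, but mainly as a gradient. To put 80% into a tenth of the volume by itself, it would have to hide most of each stack, which would be obvious. Merging of neighbouring bacilli would tend to understate crowding.

Provided the uninfected lungs are largely blank and the pattern holds across the six mice, we can conclude that detectable M. tuberculosis is strongly clustered in the sampled lung at day 28, at about eight times the average density of foci. That fits local growth in discrete lesions. We should describe foci rather than individual or viable bacilli, and we would need histology or host markers to call the clusters granulomas.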